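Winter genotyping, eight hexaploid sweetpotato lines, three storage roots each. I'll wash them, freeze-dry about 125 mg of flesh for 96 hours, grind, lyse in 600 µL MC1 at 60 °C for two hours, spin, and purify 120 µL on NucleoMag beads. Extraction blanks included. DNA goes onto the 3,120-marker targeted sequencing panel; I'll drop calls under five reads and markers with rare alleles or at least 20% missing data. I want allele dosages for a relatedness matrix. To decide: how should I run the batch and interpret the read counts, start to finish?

Let's ride along with the DNA. In a winter root we sit in living cells, carrying the same six chromosome sets as the leaves. Cutting lets phenolics meet oxidases, so our vulnerable minutes are those before freezing. Once frozen and dried, we change very little over 96 hours. In warm lysis buffer, starch begins to swell around us, but 125 mg of fresh flesh holds only roughly 25 mg of it in 600 µL. The spin removes most, and the bead washes remove most remaining inhibitors.

Could the leftovers distort dosage? They would have to favour one allele over another in nearly identical short amplicons, enough to shift a ratio by about a twelfth. They are far more likely to lower both together, costing depth while preserving the ratio.

Next we are sampled as reads. If we're one copy in six, five reads miss us about 40% of the time. Separating neighbouring dosages takes roughly 100 reads or more, so five is only an inclusion floor. Relatedness is more forgiving, because sampling noise averages across thousands of markers, provided we don't force shallow calls into integers.

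So we can go ahead with roots. We freeze clean flesh promptly, grind it dry, spread each line's roots across the plate with the blanks, and take the 120 µL without disturbing the pellet. After checking and normalizing the DNA, we aim for around 100 reads per marker and confirm that blanks are nearly empty. Alternate-read fractions near 0, 1/6 and so on up to 1 correspond to dosages zero to six, which we estimate with a hexaploid model allowing for allele bias and uncertainty. We confirm that each line's three roots cluster, combine their counts, and apply the marker filters, remembering that one copy among eight lines is already 2%. Then we build a ploidy-aware matrix from expected dosages, reading it as relatedness within this set.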